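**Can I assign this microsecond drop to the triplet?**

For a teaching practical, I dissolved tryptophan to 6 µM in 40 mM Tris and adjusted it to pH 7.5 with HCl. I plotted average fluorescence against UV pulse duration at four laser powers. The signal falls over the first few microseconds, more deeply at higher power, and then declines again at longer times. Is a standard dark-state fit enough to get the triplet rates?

Yes. That fit becomes misleading in unbuffered acid, where slow, light-driven protonation changes apparently add a microsecond brightening that conceals the triplet. Your solution is near neutral and contains 40 mM Tris, so that concern does not apply.

Fit all four curves jointly with the usual triplet, radical and slow dark state. If the triplet has fractional amplitude A and relaxation rate r, its build-up rate is A × r and its decay rate is (1 − A) × r. In air, your class should get a decay rate of roughly 0.7 µs⁻¹.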